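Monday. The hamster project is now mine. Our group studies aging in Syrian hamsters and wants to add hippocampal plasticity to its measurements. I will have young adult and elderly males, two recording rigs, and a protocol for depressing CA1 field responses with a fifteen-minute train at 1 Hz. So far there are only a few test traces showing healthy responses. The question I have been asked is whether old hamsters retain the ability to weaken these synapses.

My instinct is to rest everything for two hours and start. But in rats, long-term depression (LTD) is barely inducible that soon, however healthy the traces look. It builds over the following hours, with old tissue trailing. If hamsters behave similarly, perfectly matched recordings at four hours could show a large age effect that is mostly gone at six.

So the time course comes first. I will note each dissection time and induce pilot slices from about two hours to beyond seven. Then I will draw one LTD curve per age and look for a stretch where neither is climbing. I expect 5–7 hours, but that is one laboratory's result in male rats, and I cannot assume it carries over. I will also test whether age interacts with time, treating slices as nested within hamsters.

For the main series, slices will wait at least five hours at 28–30°C. My carbogenated solution will be 124 mM NaCl, 3.5 mM KCl, 2.5 mM CaCl₂, 1.5 mM MgSO₄, 26.2 mM NaHCO₃, 1.2 mM NaH₂PO₄ and 11 mM glucose. I need the calcium-to-magnesium ratio over 1.5, or I risk smaller, later LTD. I will record submerged in that solution at 25–28°C, leaving at least ten minutes to settle and taking at least ten of baseline.

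The 900 pulses will start inside the confirmed window, with both ages sharing early and late slots equally. Two rigs should give me about four slices a day. My percentage will be 100 × (1 − slope 30–40 minutes after the train / baseline slope). A few slices will get 80 µM D-APV, which should abolish NMDA receptor-dependent LTD.

If old slices lag early on, I can try 100 µM D-serine on spare ones to probe co-agonist activation, keeping it out of the main comparison. I will write up early and plateau results separately, since I cannot tell which resembles a living hamster, and the wait might erase something real.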